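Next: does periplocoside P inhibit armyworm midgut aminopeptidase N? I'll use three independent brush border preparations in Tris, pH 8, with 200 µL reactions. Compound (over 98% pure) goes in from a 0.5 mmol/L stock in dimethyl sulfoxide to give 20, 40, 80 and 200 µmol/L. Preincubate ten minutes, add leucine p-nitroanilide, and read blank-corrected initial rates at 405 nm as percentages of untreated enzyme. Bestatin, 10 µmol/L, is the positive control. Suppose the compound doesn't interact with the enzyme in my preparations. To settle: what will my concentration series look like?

The volumes needed to deliver each dose set the terms of this experiment. The stock is only 500 µmol/L, so reaching 20, 40, 80 and 200 µmol/L in 200 µL takes 8, 16, 32 and 80 µL. The reactions therefore contain 4%, 8%, 16% and 40% dimethyl sulfoxide, while the untreated reference contains none.

Enzyme assays usually keep this solvent at about 1% or less. At 40% it is roughly 5.6 mol/L, some 28,000 times the concentration of the compound. That is enough to change hydration and protein conformation, disturb the vesicles and weaken binding of the hydrophobic leucine substrate. The ten-minute preincubation gives those effects time to develop, at a still higher solvent fraction before substrate is added. A small loss, or even slight stimulation, is possible at 4%, but appreciable inhibition is likely at 16% and substantial inhibition at 40%. The exact losses depend on the enzyme and need measuring.

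The controls would not expose this. Blank correction removes background absorbance but cannot restore lost catalysis. Bestatin shows only that the activity can be inhibited, and all three preparations would reproduce the same solvent effect because solvent and compound rise in exact proportion.

The series will most likely slope downward even though the compound is inert, with activity near or somewhat below 100% at 20 µmol/L, falling through the middle doses and strongly reduced at 200 µmol/L. It could yield a convincing but spurious IC50. The remedy is a stock of about 20 mmol/L, if solubility permits, diluted so that every reaction, including the reference and bestatin, receives 2 µL of solvent, or 1%. If the present stock must be used, each dose needs its own matched vehicle control, and the top dose may leave too little activity to interpret. Against matched vehicle, a non-interacting compound should give a flat line near 100%.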